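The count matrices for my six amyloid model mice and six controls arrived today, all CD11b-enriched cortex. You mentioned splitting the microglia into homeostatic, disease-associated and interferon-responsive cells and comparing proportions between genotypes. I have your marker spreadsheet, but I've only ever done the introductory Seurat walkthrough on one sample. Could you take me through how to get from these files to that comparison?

You'll process all 12 samples together, label the microglia by cluster, and then compare proportions with each mouse as one replicate. Most of it follows the walkthrough you know.

- Load each matrix with Read10X and CreateSeuratObject, assuming they're 10x files. Add mouse, genotype, sex and batch as metadata, then merge using add.cell.ids.

- Check quality per mouse. For whole cells, start with over 500 genes and under 5 to 10% mitochondrial reads, using "^mt-" for mouse. Remove doublets per sample with scDblFinder.

- Normalize, find 2,000 variable genes, scale, run PCA and cluster on about 20 PCs. In Seurat 5, run JoinLayers before finding markers. Add Harmony only if cells separate by processing batch, since separation by genotype is expected.

- Keep the microglia (Hexb, Csf1r, Sall1), removing border macrophages (Mrc1, Pf4), monocytes (Ccr2, Plac8) and neutrophils (S100a8), which CD11b also captures. Rerun from variable genes onward, trying resolutions of 0.3 to 0.8.

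- Make a DotPlot of the spreadsheet markers and name each cluster. Expect P2ry12 and Tmem119 in homeostatic cells, Cst7, Lpl and Itgax in disease-associated cells, and Ifit3, Isg15 and Irf7 in interferon-responsive cells. Several clusters can share a name, and those that fit none can be "other". AddModuleScore helps locate states, but don't label by the highest score, because its loosely matched control genes give each list a different baseline. If the states won't separate into clusters, try labeling cells with Adjusted Neighborhood Scoring (ANS), which matches controls more closely. Score all 12 mice together and check the labels against the markers.

- Get fractions with prop.table(table(mg$mouse, mg$state), 1), where mg is your microglia object and state holds your labels. Plot one dot per mouse, then test with propeller(clusters = mg$state, sample = mg$mouse, group = mg$genotype) from the speckle package, reporting the FDR.

Disease-associated cells should be scarce in controls, which is a useful check on your labels. The interferon group is often small, so raise the resolution if its markers light up only part of a cluster. A cluster high in Fos, Jun and Egr1 usually reflects dissociation stress, so keep it separate. Send me the dot plot and a UMAP split by mouse before you run the statistics.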